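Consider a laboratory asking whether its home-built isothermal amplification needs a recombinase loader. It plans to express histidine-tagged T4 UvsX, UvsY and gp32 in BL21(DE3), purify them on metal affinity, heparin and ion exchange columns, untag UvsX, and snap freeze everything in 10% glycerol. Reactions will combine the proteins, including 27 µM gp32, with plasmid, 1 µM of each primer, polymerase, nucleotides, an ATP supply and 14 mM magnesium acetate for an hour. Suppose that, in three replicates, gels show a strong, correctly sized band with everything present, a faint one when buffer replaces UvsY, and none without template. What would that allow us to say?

Let's follow the primers into the product. Assuming they are 30 to 35 bases long, we have roughly 65 µM of nucleotide to cover. At about seven bases per gp32, that takes around 9 µM protein, so 27 µM is ample to coat them. UvsX must displace gp32 before a primer can invade the plasmid and be extended, and that is the step UvsY assists. Without it, we expect most primers to remain bound by gp32.

Could the faint band come from a loader carried through purification? BL21 has no UvsY of its own, and host recombination proteins would have to survive three columns and then work with phage partners. That is much less likely than occasional unaided loading by UvsX.

Could the band arise without invasion? A primer might anneal to denatured plasmid, or to a strand displaced from a nick. However, a visible, discrete product of the right size normally takes repeated priming from both ends, so residual UvsX loading is the likelier source. We would need a reaction without UvsX to assign that mechanism, but it would not alter the comparison with and without UvsY. At the gel, the size distinguishes product from input plasmid, and the empty no-template lane argues against primer artefacts and reagent contamination.

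We can therefore say that the system gives template-dependent amplification and needs UvsY for a strong yield under these conditions, while a little product forms without it. The laboratory should keep the loader in. The endpoint bands do not give us a fold change in rate, and the dependence could differ with less gp32 or more UvsX.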